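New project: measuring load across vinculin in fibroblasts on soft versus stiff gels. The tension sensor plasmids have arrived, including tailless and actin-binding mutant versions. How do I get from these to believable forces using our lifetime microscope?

Establish your zero-force lifetime on glass first, then move to gels. Assuming the original mTFP1/Venus sensor, you also need donor-only vinculin-mTFP1. Tailless gives the unloaded reference, typically around 25 to 30% FRET, and the actin-binding mutant shows how much load depends on actin.

Express at low levels, ideally in vinculin-null cells. Plate for about four hours on fibronectin-coated polyacrylamide of roughly 2 and 30 kPa, about 50 µm thick, and image live at 37 °C with a water objective. Excite near 440 nm and collect about 465 to 500 nm. Run every control on both gels, since background and refractive index affect lifetime.

Mask the adhesions and pool at least 10,000 photons per cell, for 20 to 30 cells per condition across three gel batches. Efficiency is 1 minus the ratio of sensor to donor-only lifetime, using amplitude-weighted means. Load lengthens the lifetime, and 10 to 20 µM Y-27632 for 30 minutes should return it toward tailless. Avoid ordinary blebbistatin, which fluoresces and is phototoxic in blue light.

Convert efficiency using the published calibration for your exact linker, about 1 to 6 pN for the original, and report an apparent mean force, because loaded and unloaded molecules are averaged. Small, dim adhesions on soft gels pick up more unloaded cytoplasmic signal, so check that any difference survives tighter masks.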